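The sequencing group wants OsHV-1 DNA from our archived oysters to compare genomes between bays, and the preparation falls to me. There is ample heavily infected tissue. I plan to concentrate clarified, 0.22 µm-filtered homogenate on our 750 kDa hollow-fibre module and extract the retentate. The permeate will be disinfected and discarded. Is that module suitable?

About 5% of the genomes will escape into the permeate, which is enough to kill susceptible oysters by injection. That would matter if I wanted it as a negative control or a source of soluble factors. Mine goes into disinfectant, so recovery is the only criterion.

Keeping around 95% is plenty with this much tissue. A 500 kDa module would also work, but I have no grounds to expect a better yield, and an oyster assay would change nothing here. I'll use the 750 kDa module and extract the concentrate as planned.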